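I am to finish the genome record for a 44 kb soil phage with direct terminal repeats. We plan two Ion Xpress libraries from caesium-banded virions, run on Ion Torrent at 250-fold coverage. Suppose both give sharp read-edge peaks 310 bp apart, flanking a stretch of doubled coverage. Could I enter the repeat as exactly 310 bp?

I would have several observations, but all drawn from material prepared one way. Whatever that preparation leaves out is missing from each of them, so they can match closely and still be wrong.

Exercise physiologists face this when they measure muscle oxygen with light. Two detector spacings agree, yet both can understate the fall during exercise, probably because both look through the same fat.

My two views both look through the library. Peaks show where its fragments stop, and coverage counts those same fragments. If terminal DNA is underrepresented, peak and step shift inward together, and the second library can repeat the shift. I would deposit too short a repeat.

With this kit, a sharp, reproducible peak can sit about 75 bp inside the real terminus, even when the opposite end is right. The cause is unknown and few genomes have been checked, so I can't simply add 75.

I could therefore enter approximate ends and a likely minimum of 310 bp. For an exact figure, I'll put an outward-facing primer inside the repeat, 150–250 bp from each candidate, and Sanger-sequence virion DNA well past the prediction. Where the signal roughly halves and an untemplated A appears, the base before that A is my terminus.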